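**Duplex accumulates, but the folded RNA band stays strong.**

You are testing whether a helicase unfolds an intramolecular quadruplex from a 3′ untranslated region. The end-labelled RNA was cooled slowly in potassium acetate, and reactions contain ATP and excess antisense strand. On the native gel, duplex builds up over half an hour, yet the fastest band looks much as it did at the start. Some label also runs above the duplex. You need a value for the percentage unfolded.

**Likely cause.** The material above the duplex may be quadruplex built from several strands. Once dismantled, it is trapped just as the intramolecular form would be, and it can account for all the product. Any percentage based on duplex then overstates the unfolding you want.

**Check.** Run protein-free folded RNA, preformed duplex and lithium-annealed RNA. A slow band that needs no protein and weakens in lithium is consistent with intermolecular quadruplex.

**Remedy.**

1. Measure all RNA species in every lane, including time zero and antisense-only controls, and divide each by the lane total.
2. Plot the fractions over time to see which one falls as duplex rises.
3. Calculate percentage unfolded as 100 × [1 − m(t)/m(0)], using the intramolecular fraction m.
4. Test across replicates whether this exceeds the antisense-only value.

**If m does not fall.** Report that intramolecular unfolding was not detected, and try a less stable, two-tetrad RNA as a positive control. Brief openings can escape capture, and interconverting forms show only net changes. This behaviour is not widely documented, so check each enzyme and substrate.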